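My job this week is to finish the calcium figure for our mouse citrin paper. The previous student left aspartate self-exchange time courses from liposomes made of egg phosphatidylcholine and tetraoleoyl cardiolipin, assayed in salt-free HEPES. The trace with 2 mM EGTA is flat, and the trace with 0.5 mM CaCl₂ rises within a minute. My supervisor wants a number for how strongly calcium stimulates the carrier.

Traces like these can arise when chelation leaves cardiolipin without counter-charge in low salt. The vesicles apparently become unstable, and calcium restores uptake without regulating anything. I should test leakage before stating that mechanism as fact.

First I will reconstitute again with magnesium and keep it in every later buffer. Both my EGTA and calcium samples will contain about 1.5 mM free Mg²⁺, allowing for what EGTA binds. Citrin lacking its sensor domain gets identical treatment. I will quote a stimulation only if it persists with magnesium and disappears upon truncation.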